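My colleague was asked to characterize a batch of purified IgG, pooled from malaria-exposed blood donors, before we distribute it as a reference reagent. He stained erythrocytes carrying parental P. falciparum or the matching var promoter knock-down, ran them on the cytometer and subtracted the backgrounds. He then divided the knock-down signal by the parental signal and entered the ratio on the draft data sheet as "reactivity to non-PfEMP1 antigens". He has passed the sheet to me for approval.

Taking that ratio is customary, but it assumes that the knock-down has no surface PfEMP1. Some apparently persists, so his figure may be about twice the true value, and every laboratory using the reagent would inherit the error.

I would ask for one more run with a cleaner baseline. A matched SBP1 knockout, which cannot deliver PfEMP1 to the surface, would serve untreated. Without one, he should expose intact knock-down cells to TPCK-treated trypsin at 10 µg/mL for 15 minutes at 37 °C, stop with inhibitor, wash, and stain beside mock-treated cells. Selectivity depends on the dose: RIFINs are reported to tolerate this much, whereas 1 mg/mL removes them too.

The sheet should then give **trypsinized knock-down signal divided by mock parental signal**, both background-corrected, as the non-PfEMP1 share. One minus that ratio is the PfEMP1 share.

Because the residual PfEMP1 is inferred from sparse evidence, he should confirm a plateau using 0, 5 and 10 µg/mL and blot for surviving RIFIN and STEVOR. The correction is unsuitable if his line expresses a trypsin-resistant variant.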